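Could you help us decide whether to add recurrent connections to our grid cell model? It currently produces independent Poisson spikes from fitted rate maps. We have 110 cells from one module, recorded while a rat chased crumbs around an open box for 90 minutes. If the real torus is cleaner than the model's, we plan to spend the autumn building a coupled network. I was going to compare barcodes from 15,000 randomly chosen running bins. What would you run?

Your recorded spikes arise from spatial tuning riding on shared oscillations, so the most active moments probably carry the most dependable patterns. Your model's most active moments are just lucky surpluses of spikes. Consequently, random bins tend to obscure the real torus and favor the simulated one, while highly active bins do the reverse. Either choice alone could decide your autumn for you.

Keep your random sample, and add the top 15,000 running bins by mean activity for both rat and model. Then give the same treatment to a second model, still unconnected, whose rates are all multiplied by one rhythm. Make that rhythm by adding cosines at your spectral peaks, typically around 4 and 8 Hz, clipping negative values, and dividing by the mean.

Put all six subsets through one pipeline, with about 20 repeats of the simulations and draws. Compare how clearly two H1 bars and one H2 bar stand out and overlap.

If the rhythmic model follows the rat under both rules, this comparison gives you no reason to require recurrence. Evidence for the mechanism is thin, so run that control before committing.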